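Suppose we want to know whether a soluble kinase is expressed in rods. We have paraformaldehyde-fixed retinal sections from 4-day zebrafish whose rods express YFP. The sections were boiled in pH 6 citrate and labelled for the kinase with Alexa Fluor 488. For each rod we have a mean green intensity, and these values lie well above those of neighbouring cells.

Emissions add, so green intensity is G = A + B + fY, where A is antibody signal, B background, Y the original reporter brightness and f its surviving fraction. Reading G − B as kinase assumes f = 0. Yet YFP can survive boiling that quenches GFP, so bright rods are compatible with A = 0. In far-red, Y is negligible: detect the kinase there and require the signal to vanish without primary. Findings on survival differ among laboratories, so test yours, and reuse green only if boiled, unstained transgenic rods match boiled non-transgenic ones.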